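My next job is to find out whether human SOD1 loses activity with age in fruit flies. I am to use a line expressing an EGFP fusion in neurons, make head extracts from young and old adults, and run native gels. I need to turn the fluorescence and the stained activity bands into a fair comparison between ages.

I could end up counting fly SOD1, which clears the stain without fluorescing. Host overlap occurs with this fusion in NSC-34 lysates on 7.5% Tris-glycine gels, but flies need their own check.

I'll run equal loads beside matched nontransgenic extracts and overlay activity with fluorescence, exposing for faint monomers. If no fly band appears, I'll troubleshoot loading and staining. If control clearing reaches a fusion position I need, I'll try tdTomato or another gel and recheck. If the fly band is visible and those positions stay at background, I'll keep EGFP.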